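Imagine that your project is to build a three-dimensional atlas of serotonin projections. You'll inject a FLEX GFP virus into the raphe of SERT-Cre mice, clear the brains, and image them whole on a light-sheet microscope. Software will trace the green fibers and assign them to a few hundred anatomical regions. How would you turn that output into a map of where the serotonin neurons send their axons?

It's tempting to check that the cell bodies are mostly serotonergic and then accept everything the software finds. But the software sees only GFP, and a handful of other neurons could put a whole region on your map.

Cre-dependent vectors can express without Cre. With lox-stop-lox vectors in the raphe, some green axons in the medial forebrain bundle lack serotonergic staining even though most labeled neurons contain serotonin. Leak probably accounts for some, and faint staining may account for others. FLEX vectors can label nonspecifically too, so you need to check how much this matters in your preparation.

Treat the light-sheet output as a list of candidates, and reserve some injected brains for sectioning. Then comes the part I most want you to remember: in every candidate field, stain the axons themselves. Use chicken anti-GFP at 1:1,000, with goat anti-SERT or rabbit anti-serotonin at 1:5,000, for 48 hours at 4°C.

Take those sections to a confocal, with a 63×/1.4 objective and the pinhole at one Airy unit. Step through the stack. Does the marker travel with the green fiber, plane after plane? Then that fiber is confirmed. Make sure the surrounding serotonin axons are stained at that depth, and report fibers with GFP alone separately, as unconfirmed.

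You should also inject several Cre-negative animals, keeping lot, dose, site, survival and staining identical, with fluorescent beads to mark placement. Look at the raphe, the tract and the targets. If you see long green axons, leak can contaminate the regions they enter. If accurate injections consistently label only local cells or nothing, distant leak is unlikely, and you should look to weak staining or off-target Cre to explain unmarked fibers.

Now return to your atlas, and color a region as serotonergic only where its green axons have passed the co-stain.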